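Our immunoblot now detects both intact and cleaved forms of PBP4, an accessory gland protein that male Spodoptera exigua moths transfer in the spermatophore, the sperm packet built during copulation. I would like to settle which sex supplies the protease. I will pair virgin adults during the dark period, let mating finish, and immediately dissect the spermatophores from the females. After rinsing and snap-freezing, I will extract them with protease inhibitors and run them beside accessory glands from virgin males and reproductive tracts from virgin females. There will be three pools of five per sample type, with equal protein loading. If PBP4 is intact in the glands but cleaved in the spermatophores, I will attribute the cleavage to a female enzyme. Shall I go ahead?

Cleavage in the spermatophore would show that PBP4 met an active protease somewhere between the gland and the blot. Could that happen during extraction? Immediate dissection, snap-freezing and inhibitors make it unlikely, and intact protein in similarly handled glands would offer some reassurance. Are three pools of five enough? For a clear shift from one band to another, they should be. Equal total protein will not mean equal PBP4, but comparing the two forms within each lane largely handles that.

What else does PBP4 meet along the way? A moth spermatophore is assembled from secretions of several male regions, including the ejaculatory duct, together with material from the seminal vesicles. Male Lepidoptera can supply proteases from these other regions, as with initiatorin, the sperm-activating enzyme of the silkworm. Storing enzyme and substrate separately, or keeping the enzyme inactive until ejaculation, would leave PBP4 intact in virgin glands and cleaved in the spermatophore with no female contribution. A female enzyme predicts exactly the same pattern.

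Does prompt dissection separate those possibilities? It does not, because copulation lasts tens of minutes or more, with male secretions mixing and contacting the female throughout. Rinsing cannot undo cleavage. Nor does the virgin female lane help, since it tests for endogenous PBP4 or cross-reacting bands and says nothing about protease activity. I therefore need to give PBP4 a chance to be cleaved without any female material present.

I would not go ahead with that attribution rule. I am confident it cannot distinguish the sexes, although I cannot say which supplies the enzyme. Instead, incubate gland extract alone, with extract of the remaining male tract, with female tract extract, and with both, adding inhibitors only when stopping the reactions. Include a zero-time sample, and require the product to match the spermatophore fragment. Cleavage in the male-only mixture would show that males suffice, whereas cleavage only with female material would support a female role, either as protease or as activator.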